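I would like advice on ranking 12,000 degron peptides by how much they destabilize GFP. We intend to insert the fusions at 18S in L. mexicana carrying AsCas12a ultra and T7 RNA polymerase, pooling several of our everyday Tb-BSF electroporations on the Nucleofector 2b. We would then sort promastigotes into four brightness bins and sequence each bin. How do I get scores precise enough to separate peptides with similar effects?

Most people would begin by sorting more cells and buying more reads. Both merely resample the founding transfectants, so a peptide represented by a few clones keeps those clones' quirks.

Secure the founders first. At 500 per peptide you need six million. With Cas12a cutting 18S in L. mexicana, Lonza's Basic Parasite kit protocol transfects up to about one cell in a hundred, some twenty times the Tb-BSF yield.

Suspend 10⁸ promastigotes in 100 µL of kit reagent. Add 20 µL of ultrapure water containing 10 µg each of linear donor and T7-driven crRNA-4 template. Give one X-001 pulse in the supplied cuvette, keeping the volume at 120 µL, because the advantage has not been traced to the reagent alone.

Dilute a sample of the first cuvette straight into plates for selection, and calculate efficiency as −ln(empty fraction) ÷ input cells per well. Then run 6,000,000 ÷ (10⁸ × efficiency) cuvettes, which is six at 1%.

Even representation is not assured at this library size. Sequence the unsorted pool, set aside scarce peptides, and rank the rest by mean bin position, weighting by the estimated cells in each bin.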